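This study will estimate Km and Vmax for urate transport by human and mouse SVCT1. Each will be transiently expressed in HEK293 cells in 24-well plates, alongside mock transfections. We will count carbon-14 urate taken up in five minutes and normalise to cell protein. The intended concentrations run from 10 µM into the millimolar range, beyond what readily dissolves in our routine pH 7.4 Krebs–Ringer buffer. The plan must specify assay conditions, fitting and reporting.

**Rationale.** A series confined to neutral buffer would show too little curvature to separate Km from Vmax. Urate is more soluble at pH 10. Although dianion formation and cell stress might seem to exclude that condition, both orthologues in HEK293 cells can take up tracer at about their neutral rate in five-minute assays. The reason is unknown.

**Step 1. Qualify the buffer.** For each orthologue, we will measure five-minute uptake of 10 µM labelled urate at pH 7.4 and pH 10. Sodium will be matched, including any added during titration, and each buffer will have its own mock wells for subtraction. We will check final pH and cell integrity. This requires one or two plates.

**Step 2. Collect the series.** Provided that net uptake is similar, pH is stable and cells are intact, we will use Krebs–Ringer containing 20 mM CAPS at pH 10, with 10, 100, 250, 500, 750, 1,000 and 1,500 µM urate. Time courses at both extremes must be linear through five minutes.

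**Step 3. Estimate the constants.** We will subtract mock uptake at every concentration, express rates per minute per milligram of protein, and fit v = Vmax × S/(Km + S) by nonlinear regression, with S as urate concentration. Confidence intervals will accompany all estimates. The human constants will be loosely constrained because this range reaches only about half of Vmax.

**Step 4. Assess physiological relevance.** Agreement at tracer level establishes only a similar Vmax/Km. Before discussing physiological affinity, we will repeat Step 1 at about 500 µM. A difference will mean that the kinetics have shifted and that the alkaline Km cannot be treated as physiological.

**Step 5. Report.** For an orthologue that passes Step 1, we will publish the constants explicitly as pH 10 values. For one that fails, we will remain at pH 7.4 and publish clearance, v/S, across the soluble range.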